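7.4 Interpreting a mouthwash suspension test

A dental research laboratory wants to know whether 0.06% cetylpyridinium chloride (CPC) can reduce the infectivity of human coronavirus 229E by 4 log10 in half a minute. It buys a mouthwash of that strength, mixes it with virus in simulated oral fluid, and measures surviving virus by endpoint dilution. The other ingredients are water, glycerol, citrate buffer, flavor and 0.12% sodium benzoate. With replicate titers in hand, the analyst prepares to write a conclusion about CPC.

These titers describe the whole mouthwash. Crediting them to CPC seems reasonable because the remaining ingredients are not expected to inactivate virus, but an ingredient that kills nothing can still obstruct one that does. Benzoate weakens CPC, probably by favoring micelles and so lowering the free surfactant available to disrupt the envelope. A formulation can leave a hundred times more virus than its active would alone, enough to turn a pass into a failure. Neither replication nor a wider assay range exposes this bias.

First, identify possible antagonists, especially aromatic or hydrophobic anions. The concentration in mM equals 10,000 times the percentage (w/v), divided by molecular weight. Here benzoate, at about 8 mM, considerably exceeds CPC, at about 1.8 mM.

Second, and most importantly, test CPC alone and add the suspects back individually. Suitable treatments are CPC, CPC with benzoate, CPC with citrate, the mouthwash and, if available, its vehicle. Concentrations, pH, soil load and exposure time must match.

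Third, end exposure promptly with a size-exclusion spin column. Measure virus recovery and residual cytotoxicity to define the readable range for each treatment.

Fourth, express activity as log10(control titer / treated titer), with controls passed through the same procedure. An addition that lowers this value beyond replicate variation is antagonistic. Two treatments at the detection limit cannot be distinguished and should be retested with shorter exposure or greater dilution.

Finally, see whether the reconstructed mixture behaves like the mouthwash. If it does not, investigate further interactions and the true CPC concentration.

Without these comparisons, the analyst should report a formulation result that probably underestimates CPC. Support for the benzoate effect is confined to a little in vitro work on a single virus strain. It provides no conversion factor, and other weak products may have other explanations.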